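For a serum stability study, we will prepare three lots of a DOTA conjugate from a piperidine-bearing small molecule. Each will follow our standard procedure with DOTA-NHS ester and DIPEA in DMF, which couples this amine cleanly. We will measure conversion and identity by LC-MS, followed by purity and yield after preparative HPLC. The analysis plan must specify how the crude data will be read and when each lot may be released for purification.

Most chemists would confirm the product mass and purify straight away, and that is the correct course for these lots.

The habit can discard useful material when a secondary amine is coupled with DOTA-p-nitrophenyl ester. That reagent can leave conjugate with one to three extra p-nitrophenyl groups, each adding 121.02 to the mass. With a heat-tolerant ligand, the default there is to look for them and clear them at 70 °C for 3 hours before HPLC, which likely turns them back into product.

Our procedure uses the NHS ester, so nothing in the flask supplies p-nitrophenyl groups and those adducts cannot form. Nor is there any reason to change reagents. The NHS ester can fail on piperazines, but it already works with this amine.

For each lot, we will confirm that the amine has been consumed and that the main product has a neutral mass of amine + 386.18. We will calculate yield from the isolated conjugate and report its analytical HPLC purity. We will keep the NHS ester and send each completed coupling directly to purification without heating.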